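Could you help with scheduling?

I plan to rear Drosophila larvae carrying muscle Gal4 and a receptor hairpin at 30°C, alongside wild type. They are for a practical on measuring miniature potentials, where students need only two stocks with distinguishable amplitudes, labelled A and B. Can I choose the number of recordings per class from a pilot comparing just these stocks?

Yes, after considering one thing. Your groups differ in an entire expression system, which misleads when its side effects are attributed to the cargo. Muscle Gal4 alone at 30°C can lower quantal size by 35–40% and raise quantal content by about half. Gene studies therefore need a driver baseline, can lose hits by demanding a difference from wild type too, and should retest release defects in cooler conditions.

Your students, however, attribute nothing to a gene. The driver may well supply part of the gap, but A and B are just as distinguishable whatever produces it.

Run the two-stock pilot under classroom conditions. Average the amplitudes within each larva, use the difference and between-larva spread in an ordinary power calculation, and schedule spare larvae for failed dissections.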